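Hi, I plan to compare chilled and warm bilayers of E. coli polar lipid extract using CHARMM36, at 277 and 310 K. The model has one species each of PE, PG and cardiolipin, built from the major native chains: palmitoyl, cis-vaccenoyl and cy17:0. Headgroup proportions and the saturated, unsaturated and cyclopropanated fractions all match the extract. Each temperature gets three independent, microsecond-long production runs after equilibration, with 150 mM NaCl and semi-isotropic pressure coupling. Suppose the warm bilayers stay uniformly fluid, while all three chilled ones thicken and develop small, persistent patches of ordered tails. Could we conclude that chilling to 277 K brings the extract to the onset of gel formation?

The first issue is what the chilled simulations would show. Fluid bilayers thicken on cooling as their chains straighten, so thickening alone says little. Persistent ordered patches are stronger evidence, and their appearance in three independent cold runs and no warm ones makes chance an unlikely explanation. A microsecond may be too short for freezing to finish, but a claim about onset does not require that. The salt and pressure coupling are conventional. Provided the patches are tightly packed and slowly diffusing, incipient gel formation is a reasonable reading of the model.

Transferring that reading to the extract requires the two to start freezing at similar temperatures. Matching headgroup and chain fractions supports comparisons of average fluid properties, but freezing depends on how those chains are paired within molecules and distributed among headgroups. The extract contains many species with different melting points. In the model, all the PE, roughly two thirds or more of the lipid, is a single species, whose packing preferences will largely determine when order appears.

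This simplification could shift the onset in either direction. Identical molecules may form patches that a varied mixture would disrupt, while minor high-melting species omitted from the model could make the real extract begin ordering well above 277 K. Findings on whether simplified bilayers are actually too ordered vary between labs. Cyclopropanated chains and cardiolipin supply some realistic disorder, but do not restore that distribution. Any error in the CHARMM36 transition temperatures adds a further offset, and all three replicates share both biases.

The result would therefore support incipient ordering in this three-species model, with a substantial risk that the extract's onset lies elsewhere. The conclusion should stay limited to the model unless calorimetry on the extract in matching salt places the start of its transition near 277 K.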